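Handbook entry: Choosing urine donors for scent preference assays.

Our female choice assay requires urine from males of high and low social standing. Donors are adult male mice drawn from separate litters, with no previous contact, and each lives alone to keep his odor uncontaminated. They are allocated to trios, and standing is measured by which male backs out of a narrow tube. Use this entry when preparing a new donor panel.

1. Match donors within two weeks of age and about two grams to limit physical differences. Allow five to seven days of single housing, and maintain it throughout.
2. Before ranking, let every pair spend 30 to 60 minutes in each member's cage under dim red light, making six supervised encounters. This step matters most. Strangers given only tube contests tend to keep swapping places over a week, probably for lack of territorial interaction.
3. Time fleeing, avoidance, curling and upright fending. Divide each male's total by the pair's total, because a larger share predicts lower rank. Attacks and weight are poor guides.
4. Hold two tube round robins daily for at least seven days, reversing the second to balance order.
5. Compare rank stability and consecutive repeated outcomes, capped at three, with coin-flip simulations, because chance also produces rankings.
6. Collect urine only after at least four unchanged round robins, so that vial labels are meaningful.

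Support comes from one laboratory's C57BL/6J males, and others report mixed results. Check reversal rates in each donor strain.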